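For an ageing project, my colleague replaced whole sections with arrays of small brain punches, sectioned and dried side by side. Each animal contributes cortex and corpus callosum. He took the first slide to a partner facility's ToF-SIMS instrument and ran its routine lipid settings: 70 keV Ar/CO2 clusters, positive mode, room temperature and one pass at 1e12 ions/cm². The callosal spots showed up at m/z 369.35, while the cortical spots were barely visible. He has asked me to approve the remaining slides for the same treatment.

I would hold the remaining slides until the beam has been checked. Cortex contains plenty of cholesterol, so barely visible spots suggest poor sensitivity or matrix suppression. Arranging the tissue as an array does nothing to remove either problem.

The routine settings are attractive because Ar/CO2 causes little fragmentation. Yet a molecule must also be ejected and ionised to be counted. For dried brain at this dose and polarity, expect 40 keV C60 to give more cholesterol signal even though it breaks more molecules. Greater sputtering is a plausible but unproven reason. I recommend the following steps.

1. Settle the ion first. This advice concerns m/z 369.35. If he wants the negative ion at m/z 385.35, or intact lipids alongside it, he should use water clusters.

2. Start with water for the positive ion too, because half his punches are grey matter. Water enhances ionisation and shows cholesterol in both tissues. C60 gives the strongest signal in some laboratories and almost no grey-matter signal in others, and whether beam energy explains this is untested.

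3. Calculate cluster size as n = beam energy / (target energy per mass × mean constituent mass). With 70,000 eV, 0.20 eV/u and 18 u, that is roughly 20,000 water molecules. Retuning Ar/CO2 to its preferred 0.35 eV/u is unlikely to close its gap with C60.

4. Confirm on spare arrays, giving each beam fresh tissue and an equal dose. Average about five cortical and five callosal areas, and compare yield = counts / (dose × area). The ranking rests on one instrument model, so he needs the facility's own figures.

5. Check that every punch shows cholesterol, and compare the callosal-to-cortical ratio with independently measured concentrations.

Since he is comparing abundance between ages, I would favour water even if C60 proves brighter, as water appears less affected by the matrix. Any later depth profiling needs a separate check because damage accumulates.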